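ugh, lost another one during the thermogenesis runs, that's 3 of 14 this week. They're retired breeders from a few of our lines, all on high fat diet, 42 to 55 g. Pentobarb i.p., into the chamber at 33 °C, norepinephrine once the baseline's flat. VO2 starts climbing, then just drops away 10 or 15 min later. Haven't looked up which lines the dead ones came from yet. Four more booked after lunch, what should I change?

My best bet is overheating. Obese, anesthetized mice shed little heat at 33 °C, and norepinephrine can push them over. Next is too much pentobarbital or norepinephrine, since dosing by total weight overdoses fat mice.

This afternoon, run one at a time with a rectal probe and the chamber at 30 °C, starting near 37 °C core. Pull and cool any mouse reaching 40 °C. Dose norepinephrine by estimated lean mass, and start pentobarbital about 20% lower, topping up to lose the toe pinch. Temperature spiking before the crash means heat, while breathing slowing first suggests anesthetic.

Check the dead mice's lines and genotypes beforehand, since clustering could be a phenotype, and tell your vet. Analyze the modified runs separately, and stop if another dies.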